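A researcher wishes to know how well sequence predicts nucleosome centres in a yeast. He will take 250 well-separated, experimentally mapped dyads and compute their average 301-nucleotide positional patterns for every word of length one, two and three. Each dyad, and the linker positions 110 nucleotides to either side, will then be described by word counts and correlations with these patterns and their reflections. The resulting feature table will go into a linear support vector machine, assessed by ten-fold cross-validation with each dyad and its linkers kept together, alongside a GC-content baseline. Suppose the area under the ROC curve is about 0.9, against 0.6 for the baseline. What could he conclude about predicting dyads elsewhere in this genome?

An area of 0.9 against 0.6 suggests that positional sequence patterns locate dyads much better than GC content does, and cross-validation appears to guard against overfitting.

However, only the classifier is cross-validated. The patterns were computed from all 250 dyads, so every test dyad is compared with a template containing its own sequence, while its linkers get no such aligned match. A contribution of one in 250 sounds small, but the trinucleotide patterns alone contain about 19,000 values. Roughly, self-inclusion adds a correlation of 1/√250, or 0.06, against chance variation of 1/√19,000, or 0.007, when pooled across words. That could produce excellent separation even with random sequences. Keeping dyads with their linkers does not prevent it, and the GC baseline gains no such advantage.

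He therefore cannot conclude that the model predicts dyads elsewhere. The 0.9 is probably substantially inflated, and true performance might be no better than the baseline. He should rebuild the patterns within each training fold, or freeze the whole model and test it on dyads that contributed nothing to it.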